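It would be easy to decide that the antibacterial protein colicin N doesn't need a certain surface sugar, since E. coli lacking an enzyme that supplies it still leak potassium when attacked. But deleting the enzyme that attaches the sugar stops the leak. The first mutant possibly retains enough to be hit.

Trypanosome researchers can be misled too. They time protein transport by supplying radioactive amino acids, then diluting them away. In some lines labelling persists, perhaps from an internal store, and transport looks sluggish. In both cases, by different routes, a process outlives the step meant to end it.

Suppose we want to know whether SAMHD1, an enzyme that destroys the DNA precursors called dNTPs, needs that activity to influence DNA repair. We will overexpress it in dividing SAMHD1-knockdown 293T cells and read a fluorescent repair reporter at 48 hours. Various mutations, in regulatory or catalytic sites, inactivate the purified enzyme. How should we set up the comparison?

Here too we must choose something to represent zero, and a remnant can do considerable work when protein is abundant. A regulatory mutation, like cutting the sugar supply or diluting the label, leaves the working machinery in place. If such a mutant still influenced repair, we might wrongly declare dNTP destruction irrelevant.

The regulatory mutant D137A can in fact deplete cellular dNTPs partway, though laboratories disagree. Choose the catalytic mutant D207N as the null, expressed at the wild-type level. Include empty vector, measure dNTPs alongside repair, and check that D207N leaves them at the vector level.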